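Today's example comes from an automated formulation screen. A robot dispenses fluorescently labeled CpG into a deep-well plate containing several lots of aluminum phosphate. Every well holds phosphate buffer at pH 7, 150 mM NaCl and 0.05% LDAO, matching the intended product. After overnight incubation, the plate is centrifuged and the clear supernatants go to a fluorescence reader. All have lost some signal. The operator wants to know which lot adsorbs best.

A quick ranking would credit the mineral with CpG that the detergent may have removed. Your reader, whatever its optics, sees only what survives the spin. At this concentration, LDAO can take unbound CpG out of solution despite neutral pH and physiological salt. Its small protonated fraction probably precipitates the oligonucleotide, and you may see no haze at all. So when a negative mineral seems to capture negative DNA, question the buffer first.

Would ordinary control wells save you? They contain LDAO as well, so your denominator shrinks and your answer can err either way.

Instead, lay out three mineral-free rows containing zero, carryover and full-strength LDAO. Process them with the plate, and convert fluorescence to concentration, checking that detergent does not alter the dye's response. Divide each row by the zero row. Laboratories disagree about this loss, and these rows tell you whether you have it.

If a ratio falls short, omit ingredients singly to find the cause. Rank lots by 1 − sample/control only in a buffer that gives full recovery.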